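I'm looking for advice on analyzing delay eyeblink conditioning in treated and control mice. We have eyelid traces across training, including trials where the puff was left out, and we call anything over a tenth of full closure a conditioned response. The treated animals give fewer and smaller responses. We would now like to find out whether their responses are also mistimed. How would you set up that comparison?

Build response size into the comparison from the start. Your criterion also catches little random lid movements, and they will be a bigger proportion of the treated animals' detections. Raw onset and peak averages could therefore differ even if the learned blinks are timed normally.

1. Measure onset, peak time and amplitude on puff-free trials with stable baselines, searching past the usual puff time.
2. Plot amplitude against latency by group. Learned blinks should peak near the expected puff, whereas random movements are small and spread across the window.
3. For each timing measure, make your main model `latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Don't center amplitude within animals or groups, as that leaves the group gap unadjusted. The result is unreliable if the groups barely share an amplitude range.
4. Rerun with a cutoff above the small scattered movements, picked with labels hidden.
5. Show the fit without amplitude too, since adjustment can mask a treatment that alters size and timing together.

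A shift that remains among large, similarly sized blinks supports mistiming. One that disappears may only reflect weaker learning.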